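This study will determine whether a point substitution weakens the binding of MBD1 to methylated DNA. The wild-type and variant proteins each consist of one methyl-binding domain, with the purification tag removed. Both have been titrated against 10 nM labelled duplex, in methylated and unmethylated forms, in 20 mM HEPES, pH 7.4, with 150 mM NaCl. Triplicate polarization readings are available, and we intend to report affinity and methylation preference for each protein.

We will analyse the titrations as collected, at 150 mM NaCl. That concentration becomes a concern with GST fusions carrying three tandem MBD1 domains, which can show essentially no preference until NaCl reaches 300–400 mM. The likely cause is nonspecific electrostatic binding strengthened by the extra domains. Our proteins have one domain each, and single domains already show some preference at physiological salt, so no buffer change is planned.

For each protein and duplex, we will convert polarization to anisotropy and fit A = Afree + (Abound − Afree) × C/(Kd + C), where C is protein concentration. If Kd is close to the probe concentration, we will use the quadratic binding equation instead. Curves that do not approach a plateau will yield only a lower bound on Kd.

Preference will be reported as Kd(unmethylated)/Kd(methylated), and the substitution's effect as Kd(variant)/Kd(wild type) on methylated DNA, both with confidence intervals. Experience with these proteins differs among laboratories, so the analyst should confirm the wild-type preference from the curves already in hand.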